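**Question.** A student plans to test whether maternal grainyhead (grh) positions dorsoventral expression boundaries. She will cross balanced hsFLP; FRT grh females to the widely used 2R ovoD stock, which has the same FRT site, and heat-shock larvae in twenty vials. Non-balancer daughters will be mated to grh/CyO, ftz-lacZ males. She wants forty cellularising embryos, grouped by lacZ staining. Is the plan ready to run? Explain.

**Model answer.** The usual worry is that the two chromosomes cannot recombine, but their FRT sites match.

Less obviously, the plan treats an engineered stock as wild type for the very function under study. Such stocks can carry changes unrelated to their purpose, whose effects get charged to the experiment. Wheat geneticists meet this in a standard deletion line that keeps some of its supposedly lost sequence, possibly relocated, and so assigns markers to the wrong region.

Here the mothers can live only if the ovoD chromosome covers their grh mutation. In fact it is lethal over grh alleles, probably because ovoD is inserted in grh, although this has not been mapped. Non-balancer daughters should be a sixth of the offspring, but will be essentially absent. She could lose weeks adjusting heat shocks or adding vials.

The plan therefore needs two changes. First, she should cross hsFLP; FRT42D grh/CyO virgins to FRT42D ubi-GFP males, and heat-shock larvae at 37°C for one to two hours on two successive days. After mating the non-balancer daughters to males without GFP, she should hand-pick GFP-negative embryos before fixation. These come from mutant clones and will be scarce.

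Second, ftz-lacZ may go undetected without maternal grh, so counting unstained embryos as zygotic nulls could overcount them up to twofold. If well under half stain, she must validate another marker or leave zygotic genotype unassigned.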